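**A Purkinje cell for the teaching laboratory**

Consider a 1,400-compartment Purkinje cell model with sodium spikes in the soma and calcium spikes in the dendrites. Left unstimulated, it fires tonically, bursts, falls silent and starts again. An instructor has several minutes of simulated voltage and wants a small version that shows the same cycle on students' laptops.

Merging branches shortens the dendrite, so expect the tonic phase to disappear. Added dendritic load is no substitute for distance. Join the soma to three collapsed cylinders through a thin cylinder carrying dendritic channels, initially 400 µm long and 3 µm across. Scale dendritic capacitance, calcium shell depth and all channel and transporter densities by original over reduced dendritic area. Tune the length at your axial resistivity, rescaling each time, until all three phases match. Lengthen it if bursting begins immediately, and try both directions if bursting disappears. These starting dimensions rest on one model.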